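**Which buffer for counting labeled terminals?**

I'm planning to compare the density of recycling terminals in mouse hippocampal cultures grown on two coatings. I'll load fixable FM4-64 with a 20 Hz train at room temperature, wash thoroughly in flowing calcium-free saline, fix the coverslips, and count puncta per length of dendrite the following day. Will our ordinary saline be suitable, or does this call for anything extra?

**Best answer**

Your ordinary saline is suitable.

The case that calls for extra care is reading an exocytosis rate from live FM4-64 destaining. There, released dye has to disappear quickly, or its removal becomes part of the measured rate. In mouse hippocampal cultures at 20 Hz and room temperature, the scavenger Captisol speeds that decay, going by qualitative comparisons. Labs don't all find the same thing, so anyone measuring kinetics should check FM4-64 against FM2-10, each with and without 1 mM Captisol, on their own rig.

You are fixing the cells after loading and counting spots. There is no destaining step, so there is no decay for slow clearance to distort. All you need is for surface dye to be low enough that puncta stand out, which is the job of your thorough wash.

Treat both coatings identically, include an unstimulated coverslip to show nonspecific staining, and use the same imaging settings and detection threshold throughout. Then load, wash, fix and count as you planned.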